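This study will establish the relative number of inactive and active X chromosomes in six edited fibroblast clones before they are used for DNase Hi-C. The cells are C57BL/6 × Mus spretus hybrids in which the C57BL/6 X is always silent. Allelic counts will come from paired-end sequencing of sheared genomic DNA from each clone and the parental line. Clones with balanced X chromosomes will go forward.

A rushed analysis might treat these reads like Hi-C data and dismiss a modest inactive X excess as technical, thereby passing an abnormal clone. That artifact, roughly 10–20%, belongs to intrachromosomal pairs in DNase Hi-C of such fibroblasts, where the remedy is to count interchromosomal pairs alone. Our counts come from genomic DNA, which lacks the skew, so ordinary coverage is the right measure.

We will retain primary alignments with mapping quality of at least 30, remove duplicates and count every allele-assigned read. For each sample, the C57BL/6-to-spretus ratio on the X will be divided by the corresponding genome-wide ratio. We will examine autosomes individually in case aneuploidy has displaced that baseline.

A value near 1 will indicate equal representation of the two X chromosomes. A clear departure will be treated as a candidate copy change and followed up by karyotyping or X-paint FISH, which can also separate one copy of each from two of each.

All reads passing the filters will be counted, and clones with balanced ratios will proceed to Hi-C.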